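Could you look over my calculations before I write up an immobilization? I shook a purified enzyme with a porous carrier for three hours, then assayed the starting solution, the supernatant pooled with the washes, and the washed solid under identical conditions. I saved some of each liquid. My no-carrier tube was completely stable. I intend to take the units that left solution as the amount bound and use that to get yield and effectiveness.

Run a protein assay on those saved liquids first. Some units may have vanished because shaking with the carrier inactivated enzyme that remained in the supernatant, and your no-carrier tube cannot detect that. Your calculation could overstate yield about twofold and understate effectiveness by the same factor, particularly if binding is low. Support for that figure is limited, so let your own samples settle it.

1. Make sure nothing has precipitated, and prepare a blank by shaking carrier in buffer.
2. Determine the total milligrams offered (P₀) and recovered in the pool (P₁). Because your enzyme is pure, the difference estimates what bound.
3. Divide each liquid's total units by its milligrams. If the pool's value is lower beyond replicate scatter, dissolved enzyme was inactivated.
4. Report yield as (P₀ − P₁)/P₀.
5. Report effectiveness as the solid's units divided by [(P₀ − P₁) × starting units per milligram].

Keep your original yield, but call it apparent. If you find inactivation, try a lower speed, and compare units per gram of carrier before switching.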